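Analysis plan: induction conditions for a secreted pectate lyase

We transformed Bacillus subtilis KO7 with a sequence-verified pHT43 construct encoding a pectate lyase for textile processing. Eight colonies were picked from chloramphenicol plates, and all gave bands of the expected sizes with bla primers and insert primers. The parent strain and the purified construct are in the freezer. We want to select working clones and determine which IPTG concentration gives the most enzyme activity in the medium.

Resistance and PCR can mislead when a host already contains pieces of the vector. This happens in WB800 and WB800N, whose chromosomes carry a pBR322-derived plasmid with bla, the ColE1 origin, part of tetA and cat, the last disrupted by neo in WB800N. Those strains give backbone bands before transformation, and recombination can produce resistant clones with no free plasmid, so the plasmid has to be demonstrated directly.

Our host is KO7. Its protease deletions are markerless, and it has no such remnant to amplify or recombine with. We will accept selection and PCR as routine confirmation and proceed as follows.

1. We will restreak the candidates on chloramphenicol to obtain isolated colonies away from leftover transformation DNA.
2. We will repeat the insert PCR, using purified construct as the positive control and the parent and water as negative controls. A clone passes if its band is the correct size and the controls behave as expected.
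3. We will freeze three passing clones, chosen before any activity is measured.
4. We will grow each under selection, split the culture in mid-exponential phase and induce with 0, 0.1, 0.5 or 1 mM IPTG. The parent, grown without antibiotic, will provide background activity.
5. We will harvest at a common time, record culture density and assay cleared supernatants within the linear range of the assay.
6. We will subtract background and report activity both per millilitre and per unit of density. Repeated assay wells will be averaged, leaving the clone as the unit of replication.
7. We will compare concentrations within each clone and choose the one with the highest mean activity per millilitre, preferring the lower concentration where the difference is within replicate variation.

The selected condition will then be repeated from frozen stocks on another day.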